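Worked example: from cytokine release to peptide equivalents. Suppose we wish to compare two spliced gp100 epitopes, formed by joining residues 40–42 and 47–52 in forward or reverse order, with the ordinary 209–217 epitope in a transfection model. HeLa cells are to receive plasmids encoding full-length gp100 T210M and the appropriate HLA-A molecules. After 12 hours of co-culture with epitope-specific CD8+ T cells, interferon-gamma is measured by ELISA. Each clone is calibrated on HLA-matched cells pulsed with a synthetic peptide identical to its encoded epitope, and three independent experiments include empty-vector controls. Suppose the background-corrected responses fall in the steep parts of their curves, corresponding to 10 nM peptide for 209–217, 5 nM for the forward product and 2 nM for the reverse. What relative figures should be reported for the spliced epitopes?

The obvious calculation divides each peptide equivalent by that of the reference epitope. The forward product gives 5/10, or 50%, and the reverse product gives 2/10, or 20%. Reading each response from its own clone's curve allows for differences in T-cell sensitivity, and the steep part of the curve is where this interpolation is most reliable.

Could the T210M substitution undo the comparison by changing how the spliced peptides are made? Proteasomal cleavage and splicing depend mainly on the sequence immediately around the cut sites, and residue 210 lies roughly 160 residues from the 40–52 segment. To act at that distance, it would have to alter the folding or turnover of the whole protein substantially. That is unlikely for this single substitution, and a change in protein supply would be shared by all three epitopes.

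The substitution does lie within 209–217, where it improves binding to HLA-A2. However, the calibration peptide carries the same methionine, so the standard matches what the cells present. The comparison is also defined for the T210M construct throughout, with no extrapolation to wild-type protein required.

The simple ratios therefore hold. Relative to 209–217 (T210M) at 100%, report **50% for the forward spliced epitope and 20% for the reverse**, expressed as synthetic-peptide equivalents, with the variation across the three experiments. On this scale, the forward product gives 2.5 times the value of the reverse.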